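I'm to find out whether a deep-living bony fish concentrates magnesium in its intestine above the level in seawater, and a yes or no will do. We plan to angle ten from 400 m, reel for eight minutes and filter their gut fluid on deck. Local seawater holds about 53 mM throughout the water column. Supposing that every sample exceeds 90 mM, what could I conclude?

These animals will be hauled through the very liquid I'm comparing them with, and collection can blend a sample with its surroundings. Ascent probably pushes seawater into the gut, even without a swim bladder, adding sodium chloride and thinning the magnesium at the front. Resting concentrations or absorption gradients would call for fish recovered at bottom temperature.

But I only need to know which side of 53 mM the fluid lies on. Adding seawater can move a concentration towards that figure, and can never carry it across. A reading above 90 mM therefore can't have been manufactured by intrusion, which would only have shrunk the excess.

The answer would be yes. I'll sample on deck as planned, give the numbers as post-capture values, and conclude that the fish concentrates magnesium above seawater.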